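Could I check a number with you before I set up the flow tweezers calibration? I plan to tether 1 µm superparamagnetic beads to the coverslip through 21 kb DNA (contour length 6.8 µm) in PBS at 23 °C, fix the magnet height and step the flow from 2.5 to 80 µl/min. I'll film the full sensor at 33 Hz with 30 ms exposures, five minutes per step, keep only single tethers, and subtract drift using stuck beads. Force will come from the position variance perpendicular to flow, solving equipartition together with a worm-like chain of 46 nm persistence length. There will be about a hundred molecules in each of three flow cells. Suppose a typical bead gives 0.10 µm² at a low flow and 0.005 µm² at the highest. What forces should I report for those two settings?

I'll first take the variances at face value. With kT = 4.09 pN nm, solving F = kT × extension/variance together with the worm-like chain gives about 4.0 µm and 0.165 pN at low flow, and 6.35 µm and 5.2 pN at the highest.

But what does the bead do while the shutter is open? It is kicked sideways and pulled back, with a relaxation time equal to drag divided by lateral stiffness, and the camera records its average position. I estimate the drag at roughly 9 × 10⁻⁹ N s/m. At low flow, relaxation takes about 200 ms, so a 30 ms exposure loses only about 5% of the variance. At high flow, the apparent relaxation time is just 11 ms, so much of the motion is averaged away. Neither stuck beads nor more molecules will restore it.

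The fraction of variance retained is 2/α − 2(1 − exp(−α))/α², where α is exposure divided by the true relaxation time. Solving this self-consistently, I get α near 1.7, a true variance near 0.008 µm² and about 3.1 pN. Flow also tilts the bead towards the coverslip, and raising the drag by half to allow for that gives about 3.5 pN.

I would report about 0.16 pN at low flow and, provisionally, roughly 3 to 3.5 pN at the highest, since blur inflates the 5.2 pN figure by about half or more. To firm that up, repeat the high flows with exposures of 1 to 2 ms and brighter illumination, or fit a blur- and aliasing-corrected power spectrum.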